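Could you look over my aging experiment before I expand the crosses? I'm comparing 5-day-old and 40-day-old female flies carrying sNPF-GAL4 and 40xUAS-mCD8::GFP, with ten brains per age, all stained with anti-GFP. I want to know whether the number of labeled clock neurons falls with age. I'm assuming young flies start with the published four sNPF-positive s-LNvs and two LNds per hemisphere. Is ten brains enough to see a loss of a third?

Your young females will probably start at about zero, leaving no decline to measure. Four and two are peptide counts. sNPF-GAL4 rarely labels those cells detectably, even with your reporter and antibody. Switching to males would probably give you under 0.5 of each class per hemisphere. The evidence is limited to one line, so check yours before aging any flies.

1. Fix young brains around ZT20, keeping the sexes separate if you try both.
2. Find the s-LNvs and LNds using Timeless and PDF, and only then look at GFP. Labeled mushroom bodies confirm the cross and stain.
3. Record animals, hemispheres, identified cells and positives. Use positives per hemisphere as your baseline.
4. If that baseline is near zero, change drivers. PDF-GAL4 covers the s-LNvs. An sNPF knock-in might cover both classes, but needs its own pilot.

If none of n brains shows labeling, report the 95% upper limit on the fraction of labeled brains, 1 − 0.05^(1/n), which is 26% for ten. Please don't read blank cells as evidence that they lack sNPF.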